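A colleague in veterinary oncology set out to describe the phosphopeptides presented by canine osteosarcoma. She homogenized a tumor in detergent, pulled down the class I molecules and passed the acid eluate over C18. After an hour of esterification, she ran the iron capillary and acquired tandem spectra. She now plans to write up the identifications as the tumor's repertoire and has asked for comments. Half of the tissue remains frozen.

Written up now, the list could mistake preparation losses for canine biology. Water-loving peptides can run straight through C18, whereas detergents and polymers stick, elute with the sample and suppress its ions. A missing ligand may therefore have been present all along. I recommend processing the remaining half by hydrophilic interaction chromatography.

She should homogenize with 100 U/mL Benzonase plus 2 mM MgCl₂, omitting magnesium-binding EDTA, because surviving DNA can choke the capillary. After the pull-down, she should add phosphopeptide standards to the eluate and dry it.

The essential change is a tip holding 10 µL of polyhydroxyethyl aspartamide (200 Å, 12–20 µm) on glass fiber, spun at 350 × g. Its loading buffer is 20 mM ammonium formate, pH 3, in 90% acetonitrile. Conditioning takes 100 µL portions of 0.5% formic acid, loading buffer, 200 mM ammonium formate and water, then loading buffer twice more. The peptides go on in 10 µL of 200 mM ammonium formate, diluted with 90 µL acetonitrile once dissolved. One 100 µL buffer wash precedes two 100 µL elutions with 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid is unsuitable because it frees bound protein. A small injection will reveal peptide abundance, polymers and β2-microglobulin, and so how much to enrich.

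Her hour of esterification also invites side reactions. Following evaporation and two further dryings from methanol, two 15-minute rounds in 80 µL anhydrous 3 M methanolic HCl give nearly complete conversion. Both belong in a fume hood and end with drying. She can then load Fe-NTA at 0.5 µL/min, using 50 µL of equal parts methanol, acetonitrile and 0.01% acetic acid, and search with +14.0157 Da at Asp, Glu and C-termini.

I cannot promise how much she will gain, since the evidence is sparse and covers HLA peptides generally. Comparing standard recovery across a split sample would tell her.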